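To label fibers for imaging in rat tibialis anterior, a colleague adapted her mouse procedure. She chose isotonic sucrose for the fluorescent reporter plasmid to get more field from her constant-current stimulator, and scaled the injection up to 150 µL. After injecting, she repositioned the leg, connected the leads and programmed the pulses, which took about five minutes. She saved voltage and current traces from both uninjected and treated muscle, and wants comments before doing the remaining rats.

The main correction is to do all the setup before injecting and to pulse as soon as the fluid is in. A big bolus does not guarantee lasting low conductance, probably because ions move in while the fluid spreads. In mouse muscle, the drop shrinks by roughly 40% within a minute and has vanished by five. Her rat may well have labeled fibers, since late pulses still beat injection alone, but that would not show that the sucrose helped.

Her traces can address this. She should calculate G = I/V for each and estimate the relative field as G_baseline/G_pulse. A value of one or less means she should assume no gain.

For the remaining animals, she should position the leg, connect the electrodes and arm the stimulator with about double the baseline voltage available. She can then inject, center the electrodes and fire without pausing.

The mouse timing may not carry over exactly to a larger muscle and volume. Measuring conductance and labeling in separate muscles pulsed at zero, one and five minutes will show how quickly the advantage fades in rats.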